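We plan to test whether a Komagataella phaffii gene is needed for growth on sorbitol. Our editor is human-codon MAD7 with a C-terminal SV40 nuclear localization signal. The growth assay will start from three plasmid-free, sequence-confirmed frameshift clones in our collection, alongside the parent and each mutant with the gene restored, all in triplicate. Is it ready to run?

Off-target damage is the common objection, but your restored strains control for that.

I did pause at the editor, which depends on a tag to reach its compartment. When transport falls short, a capable protein looks idle, as the channel CALHM6 does in macrophages, probably because it remains inside until activation. MAD7 with SV40 edits this yeast poorly, perhaps from too little nuclear entry or instead a toxic excess, and can do tenfold better with the host's Set7 signal.

That misleads you only if your answer depends on how often editing succeeds. Your clones already carry confirmed frameshifts, and their rarity cannot affect their growth. Screening signals and coding sequences would add nothing here, so go ahead with the mutants from your SV40 construct.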